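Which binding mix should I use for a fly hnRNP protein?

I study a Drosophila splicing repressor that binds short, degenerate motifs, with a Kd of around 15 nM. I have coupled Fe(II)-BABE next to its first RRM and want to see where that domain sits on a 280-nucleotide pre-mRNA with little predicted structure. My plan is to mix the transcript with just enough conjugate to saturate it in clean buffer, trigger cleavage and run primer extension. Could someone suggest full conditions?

**Best answer**

I would make two changes: add a little nuclear extract, and raise the conjugate to about ten times the RNA concentration. Clean buffer spares your radicals, but it also lets an unfussy protein bind and cut all along an open transcript. Extract can make the real contacts stand out despite its scavengers, probably because other RNA-binding proteins take up the incidental sites.

1. Give the transcript a brief 95°C treatment and plunge it into ice. Dilute to 0.1 µM in 100 mM KCl, 2.5 mM MgCl₂ and 20 mM HEPES-KOH, pH 7.4.
2. Supplement with 9% (v/v) splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate. The need for those last two is untested. Don't substitute reticulocyte lysate, whose catalase destroys peroxide.
3. Set up roughly 33 µL reactions at 0.9 and 1.2 µM conjugate. Your Kd does not guarantee saturation among competitors. Prepare matching tubes with mock-conjugated cysteine-free protein and the same extract.
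4. Bind for 30–45 minutes at 30°C, although fly extract may prefer its usual, cooler splicing temperature. Chill for 5–10 minutes.
5. Bring fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave on ice for 10 minutes.
6. Add an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Purify the RNA and extend your primer.
7. Scale lanes by unchanging background bands and divide each band by its control counterpart. Twofold or more is strong. Ratios of 1.2–2 are weak and need repeating.

The benefit has only qualitative support from one protein–RNA pair, so titrate with and without extract and choose the highest reproducible ratios. Prefer a transcript with few binding sites, since alternative registers can leave few strong cuts. Finally, confirm that your variant still represses splicing and that mutating the RRM surface or its site removes the cuts. Even a strong contact may be dispensable for repression.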